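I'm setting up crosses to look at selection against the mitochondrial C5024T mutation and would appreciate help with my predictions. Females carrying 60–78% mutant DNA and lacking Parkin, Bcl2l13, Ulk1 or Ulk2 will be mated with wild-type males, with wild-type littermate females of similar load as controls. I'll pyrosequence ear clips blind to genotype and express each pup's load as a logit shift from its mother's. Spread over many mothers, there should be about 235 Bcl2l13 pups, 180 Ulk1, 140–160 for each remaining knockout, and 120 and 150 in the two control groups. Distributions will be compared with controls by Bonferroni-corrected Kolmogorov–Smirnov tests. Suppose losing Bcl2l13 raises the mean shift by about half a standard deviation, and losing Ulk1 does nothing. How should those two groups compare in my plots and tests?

A half-standard-deviation shift separates roughly normal cumulative curves by about 0.20 at their widest. Assuming four comparisons and largely independent pups, the corrected significance threshold is roughly 0.17–0.18, so detection is likely. Could Bcl2l13 stand out merely because it has more pups? Using 180 instead of 235 raises that threshold by only about 5%, and extra Ulk1 pups would have no effect to reveal anyway.

Expect the Bcl2l13 distribution to overlap the controls substantially but sit toward higher mutant loads, with its cumulative curve displaced to the right, and probably to remain significant after correction. Ulk1 should track the controls and very likely be nonsignificant.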